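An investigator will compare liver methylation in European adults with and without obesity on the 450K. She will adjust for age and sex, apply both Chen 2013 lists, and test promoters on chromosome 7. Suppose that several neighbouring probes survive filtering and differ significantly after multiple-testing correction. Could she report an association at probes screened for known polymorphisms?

**Model answer:** Her claim treats survival of a published filter as evidence of having been checked. That inference breaks down wherever the filter has no coverage, because everything there survives. It would fail for X with the Chen polymorphic list, which lacks both sex chromosomes, probably owing to its variant reference, although the cross-reactive list includes them. A genotype artifact on X could thus be presented as a screened result.

All her tests, though, lie on chromosome 7, and the list covers the autosomes. The gap cannot affect these probes, so the ordinary reading holds. She can report an association between obesity and methylation at probes screened against 1000 Genomes phase 1 variants, citing the list and the number removed, without claiming that either causes the other.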